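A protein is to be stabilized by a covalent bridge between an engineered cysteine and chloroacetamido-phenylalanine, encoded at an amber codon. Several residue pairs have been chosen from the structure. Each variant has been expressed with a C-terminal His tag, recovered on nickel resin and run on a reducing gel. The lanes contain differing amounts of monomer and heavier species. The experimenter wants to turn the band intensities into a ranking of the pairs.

Each electrophile can react with its own chain, react with another chain, or remain unreacted. The bands total these outcomes over the sample's entire history, so they reflect handling as well as geometry. His tagging with nickel purification can link chains even at good sites. A ranking from this gel may therefore discard the best pair.

Because those links are permanent, cleaving the tag afterward may come too late. Insert a TAA stop before the tag and express the same variants again. Purify by ion exchange, matched to the protein's isoelectric point and stability. Myoglobin, for example, suits cation exchange at pH 6, where thiols should also react slowly. Exclude fractions containing truncated chains.

An open staple may simply need more time, so incubate overnight near pH 8.5. Only then calculate the stapled fraction as stapled monomer intensity divided by the sum of stapled, parent-like and oligomeric intensities. Confirm closure by a 36 Da loss.

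The tag effect has thin evidence and no established mechanism. Running both preparations side by side tests it for your protein.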